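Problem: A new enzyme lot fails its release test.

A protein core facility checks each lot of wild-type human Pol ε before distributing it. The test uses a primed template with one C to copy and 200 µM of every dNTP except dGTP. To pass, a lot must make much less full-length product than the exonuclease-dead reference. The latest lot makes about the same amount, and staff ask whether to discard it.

Keep the lot and change the test. Healthy Pol ε can match the dead reference at C, largely through A insertion. Retest at a lone A, G or T, leaving out its partner nucleotide and supplying the rest at 200 µM. Use equal polymerase activities and a several-hundredfold surplus of DNA, then compare 100 × full-length / (full-length + stalled). A good lot should score below the reference and trim a mismatched primer without dNTPs. Experience elsewhere is mixed, so validate the replacement template with a trusted lot first.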